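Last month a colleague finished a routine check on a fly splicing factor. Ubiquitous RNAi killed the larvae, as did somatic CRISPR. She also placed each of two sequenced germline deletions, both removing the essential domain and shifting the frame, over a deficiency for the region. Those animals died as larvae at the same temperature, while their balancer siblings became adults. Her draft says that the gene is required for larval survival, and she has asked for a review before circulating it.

The sentence can stand. I would have challenged it if it had rested on the hairpin and somatic guides alone. Larvae die from so many causes that two reagents may kill them for unrelated reasons, making a dispensable gene seem essential. That possibility matters when nobody has examined a null.

She has examined two. Each deletion is lethal over the deficiency, in animals that depend on neither a hairpin nor ongoing cutting for their phenotype. Using the deficiency also guards against recessive mutations elsewhere on the edited chromosomes. There is no healthy mutant to reconcile with the knockdown, so testing the reagents in a null background would serve no purpose.

She should finish the report as planned. It should list observed and Mendelian expected counts for each cross, show the control crosses, and state the temperature and stage of death. The hemizygous results belong first, followed by the two reagents as support. A rescuing transgene would be a welcome addition, but she can circulate the draft now.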